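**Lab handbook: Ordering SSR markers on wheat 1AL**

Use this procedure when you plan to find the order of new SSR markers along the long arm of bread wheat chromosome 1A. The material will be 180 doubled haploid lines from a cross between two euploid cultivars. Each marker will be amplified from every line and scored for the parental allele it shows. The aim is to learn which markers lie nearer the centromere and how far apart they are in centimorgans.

1. Confirm the source of the DNA. Proximal calls on this arm go wrong when they rest on a band in deletion line 1AL6, which keeps some sequence from the distal 0.61–1.00 bin. This population comes from euploid parents and involves no deletion stock or cytological breakpoint, so ordinary linkage analysis applies and no deletion-line check is needed.

2. Screen both parents and keep the markers that distinguish them. Only those markers can reveal crossovers.

3. Genotype the population alongside both parents and a water blank. Enter failed reactions as missing data, because scoring them as alleles creates false recombinants.

4. For each marker pair, divide the number of recombinant lines by the number scored for both markers. Closer markers recombine less often, so these fractions provide the evidence for order.

5. Build the map with standard linkage software, and convert the fractions to centimorgans with a mapping function, which allows for undetected double crossovers.

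6. Include established 1AL markers to show which end faces the centromere, and report the resulting order and distances.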